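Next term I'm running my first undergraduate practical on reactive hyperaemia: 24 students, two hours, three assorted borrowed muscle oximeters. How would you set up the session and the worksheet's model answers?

I'd run three groups of eight, each keeping one oximeter and testing three volunteers. Allow 20 minutes for briefing, 60 for recording and 40 for analysis. Record forearm saturation for two minutes at baseline, three with an upper-arm cuff 50 mmHg above systolic, and five in recovery. Get ethics clearance and consent, exclude vascular, clotting or sickle disorders, hypertension and pregnancy, and deflate on request.

Ask for baseline, downslope, ten-second recovery slope and overshoot. Model answers should describe a baseline around 60 to 75%, a steady fall as oxygen is consumed, and a rapid rebound above baseline from vasodilation. Mark shape and reasoning, and don't pool slopes, since devices can disagree twofold or more. A time-domain unit may fall only to around 60%, while some continuous-wave units go much lower. Before blaming the cuff, check whether the finger pulse has disappeared.

Pilot each oximeter beforehand, using those traces as device-specific worked answers and backup data.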